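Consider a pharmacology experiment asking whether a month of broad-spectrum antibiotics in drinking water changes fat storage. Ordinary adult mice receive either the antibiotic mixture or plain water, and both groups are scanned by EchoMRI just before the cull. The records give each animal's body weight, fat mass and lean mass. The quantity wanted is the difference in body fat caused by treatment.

Antibiotics can enlarge the caecum. Write, approximately, scanned fat = true fat + k × caecal contents, where k is the fraction misread as fat. Unequal caeca prevent the last term from cancelling between groups. Because k varies, no fixed subtraction works. Body weight is absent from the equation, so correcting it achieves nothing. Excising the caecum and rescanning adds another error, which can raise control readings. The primary measure must therefore bypass the scanner: weigh fat depots dissected blind, with caeca removed beforehand. This extension from germ-free mice is untested, so check whether treated mice scan high for their depot weights.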